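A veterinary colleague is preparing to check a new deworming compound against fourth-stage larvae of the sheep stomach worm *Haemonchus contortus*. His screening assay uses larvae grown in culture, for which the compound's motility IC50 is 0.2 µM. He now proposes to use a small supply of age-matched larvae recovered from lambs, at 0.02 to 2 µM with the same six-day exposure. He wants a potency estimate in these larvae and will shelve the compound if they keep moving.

Going tenfold either side of the known IC50 is what most of us would do, but it assumes that rearing leaves sensitivity roughly unchanged. In heartworm it does not: host-reared larvae require over a hundred times more moxidectin for paralysis than cultured ones. Poor growth in culture could leave larvae fragile, or passage through an animal and recovery could pick out the sturdiest. His worm and compound might show a large gap or none, so he should neither keep his range on trust nor apply the heartworm factor.

He should begin with a few lamb-derived and cultured larvae alongside each other, for six days, in vehicle and 0.2, 2, 20 and 60 µM. Any concentration that comes out of solution is dropped. The remaining larvae then go into a series centred where half the lamb-derived group becomes immotile. If that point is never reached, the result is an IC50 above the top usable dose.

Larvae that keep moving in a dish may still be cleared from a treated animal. I would approve the work with this preliminary step added and the shelving rule removed.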